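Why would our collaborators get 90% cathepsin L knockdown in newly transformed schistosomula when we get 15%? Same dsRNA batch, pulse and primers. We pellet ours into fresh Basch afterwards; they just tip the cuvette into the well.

Most likely you are washing away the dsRNA that does the work. By tipping in the whole cuvette, your collaborators follow the pulse with days of soaking. Newly transformed larvae seem to start swallowing dsRNA almost immediately, delivering it to the gut, which makes cathepsin L. Yours get only what entered around the pulse, which does little for gut transcripts. How much the pulse contributes varies between labs, so check it in your own larvae.

Split one electroporated batch three ways: pellet as usual, tip straight in, and pellet but add dsRNA back to match the tipped wells. Include an unpulsed soak and matching irrelevant dsRNA controls, in triplicate, and harvest on your collaborators' schedule. If adding it back restores knockdown, you have your answer. If only tipping works, the spin is probably harming freshly pulsed larvae, so compare viability the next morning.

Ask for their dsRNA amount and well volume, since these set the soaking dose: 10 µg carried into 1 ml gives 10 µg/ml. If you need to wash, resuspend in about 30 µg/ml dsRNA and replenish it at medium changes.

Should all your groups stay low, compare harvest day and serum next. Knockdown can be much clearer at day 6 or 7 than at day 2, and serum nucleases can degrade dsRNA, so try their medium or go serum-free for the first day. If soaking alone works as well, which is likely for this gene, you can drop the pulse.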